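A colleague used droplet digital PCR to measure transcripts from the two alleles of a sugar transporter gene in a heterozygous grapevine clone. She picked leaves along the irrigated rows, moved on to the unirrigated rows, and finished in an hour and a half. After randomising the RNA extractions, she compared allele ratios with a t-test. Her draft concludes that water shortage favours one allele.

The draft should describe this comparison as confounded. Unirrigated leaves were all picked later, and a ratio removes only effects that multiply both alleles equally. Unequal responses to rising sunlight or temperature could rival the treatment effect, whatever instrument counts the transcripts. Neither randomised extraction nor statistical adjustment reliably separates them.

She should pick again, alternating treatments within blocks and recording order, then fit log2 ratio = treatment + block + order with precision weights, allowing a cubic curve if numbers permit. This gene's drift is unknown, and that fit will estimate it.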